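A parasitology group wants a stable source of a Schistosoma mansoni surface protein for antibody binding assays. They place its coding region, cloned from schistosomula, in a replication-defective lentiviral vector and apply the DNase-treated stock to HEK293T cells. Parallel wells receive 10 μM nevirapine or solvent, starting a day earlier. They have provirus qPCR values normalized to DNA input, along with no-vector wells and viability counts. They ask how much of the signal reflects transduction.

The standard approach credits transduction with whatever signal an antiretroviral removes, and its weak point is that the drug must work where the vector does. To see this, let T be signal arising from new reverse transcription, B be background including plasmid carryover, and f be the fraction of T blocked.

The solvent wells give U = T + B.

The drug wells give D = (1 − f)T + B.

Subtraction gives U − D = fT.

In intact schistosomula, limited evidence suggests that f can be near zero, even for nevirapine, which needs no activation. D then resembles U however large T is, and verification requires heat-inactivated vector and vector–genome junctions.

Here, only the insert comes from a worm. The recipients are HEK293T cells, a human line in which nevirapine inhibits standard HIV-1-based vectors. With f near one, T ≈ U − D, and the ordinary control is appropriate.

Confirm comparable viability, then report (U − D)/U as the approximate share due to transduction. A fall toward the no-vector level supports transduction, while a persistent signal calls for checking carryover and the drug stock.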